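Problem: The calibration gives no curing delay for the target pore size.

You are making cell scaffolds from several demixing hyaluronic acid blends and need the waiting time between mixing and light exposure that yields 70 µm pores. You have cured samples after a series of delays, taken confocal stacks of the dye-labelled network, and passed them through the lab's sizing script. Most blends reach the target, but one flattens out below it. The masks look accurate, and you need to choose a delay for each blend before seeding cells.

Possible cause: That blend may already reach the target. As pores enlarge, beads of labelled matrix can become marooned inside them. Scripts based on distance maps or local thickness take each bead for a wall. A 6 µm bead centred in a 70 µm spherical pore leaves an inscribed diameter of (70 − 6)/2, or 32 µm. Waiting longer could then give oversized pores, and retraining the classifier will not help because it has identified the beads correctly.

Remedy: Rebuild the calibration with the beads treated as pore space.

1. Look through the full depth of every blend's stacks, beginning where the curve flattens. If the pores are empty, this entry does not apply.
2. Compensate for signal loss with depth and segment. Set this mask aside for phase fractions.
3. Run 3D connected-component labelling on the matrix to find pieces surrounded entirely by pore. Check pieces cut by the stack edge yourself. Never use slice-wise hole filling, which removes real struts.
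4. Switch the confirmed pieces to pore in a new copy, recording the volume fraction switched.
5. Size both versions in micrometres, identically for all blends. Use the statistic your target refers to: mean local thickness for a volume-weighted mean, or twice the peak distance for the largest inscribed diameter.
6. Draw lines from wall to wall, through any beads, in affected and unaffected stacks. The unaffected ones show how far manual and automatic sizing normally differ. If beads cannot be isolated, calibrate on manual values and say so.
7. Check that the stacks are deeper than the pores. If not, reimage or switch the whole calibration to in-plane widths.

Confirmation: Bead removal has had little practical testing, so trust it only if it matches your line measurements after allowing for that difference. Then read each delay from the corrected curve. A plateau that survives both checks probably means the blend needs reformulating.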